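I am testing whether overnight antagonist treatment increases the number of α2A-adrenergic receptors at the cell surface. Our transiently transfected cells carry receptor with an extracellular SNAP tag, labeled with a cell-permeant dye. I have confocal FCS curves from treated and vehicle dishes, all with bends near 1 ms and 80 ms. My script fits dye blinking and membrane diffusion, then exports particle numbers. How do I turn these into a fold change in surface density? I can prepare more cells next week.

First establish what the 1 ms bend represents. Your dye also labels internal receptor, and a focus about 2 µm long includes some of it. If the script calls its motion blinking, the exported number combines both pools, and redistribution to the surface could go unnoticed.

1. Calibrate the lateral focal radius w₀ and axial-to-lateral ratio s with a standard dye.

2. Refit a few cells per condition, holding s fixed:

   G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)·√(1 + τ/(s²·τfast)))] + G∞

   The apparent count is N, the fast amplitude fraction is f, the dark fraction is T and the offset is G∞. Begin τT at 5–10 µs and keep it much shorter than τfast.

3. Calculate D = w₀²/(4τD) for each diffusion time. Expect around 0.1 µm²/s at the surface and roughly 3–20 µm²/s inside.

4. Compare weighted residuals with a fit that substitutes an exponential for the 3D term. Adjusted R² is unreliable for this choice.

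5. Double the pinhole diameter. This is the most direct test, because diffusion takes longer across a larger volume while blinking hardly changes. If τfast is unaffected, model it as photophysics.

6. Restore the pinhole and move the focus toward the cytoplasm. An internal pool raises f while both coefficients hold steady.

7. Label sister dishes with an impermeant SNAP dye. Most of the fast component should disappear.

8. Blot cytosolic and membrane fractions for the tag. Intact receptor found only in the membrane fraction, without free tag, points to internal membranes.

9. If the checks agree, fit all cells, calculate apparent surface density as (1 − f)N/(πw₀²), and divide the treated mean by the vehicle mean.

That calculation assumes equally bright species, so compare it with the ratio from impermeant labeling. Call the extra component "fast intracellular diffusion." Vesicles are an unproven carrier, and these speeds are high for them.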